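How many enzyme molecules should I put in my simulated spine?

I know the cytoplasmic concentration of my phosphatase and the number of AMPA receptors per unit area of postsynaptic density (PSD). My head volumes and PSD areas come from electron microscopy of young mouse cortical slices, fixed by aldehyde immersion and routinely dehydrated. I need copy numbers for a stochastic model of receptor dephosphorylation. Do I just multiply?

Normally you would multiply concentration by measured volume, but here that could omit nearly half your enzyme. Your preparation can reduce head size while PSDs stay put.

As a first estimate, use enzyme copies = molar concentration × measured head volume in litres × 1.81 × Avogadro's number. Widen heads by a factor of 1.22 to match. For receptors, use density × measured PSD area, since scaling that too would add about 50% too many.

The effect is not seen everywhere, so calibrate each structure against matched high-pressure-frozen slices, and simulate with both raw and adjusted volumes.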